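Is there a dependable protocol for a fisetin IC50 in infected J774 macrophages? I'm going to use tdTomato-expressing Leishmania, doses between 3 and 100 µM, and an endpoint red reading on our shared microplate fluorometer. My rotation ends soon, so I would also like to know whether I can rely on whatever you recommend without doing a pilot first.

A quick fluorescence fit could tell you fisetin does nothing even while parasite numbers fall. It raises background at tens of micromolar and obscures the dose response despite the red label.

Counting needs no pilot to avoid that problem. Treat infected cells on chamber slides for 48 hours, keeping untreated controls, then apply Diff-Quik and tally amastigotes in 200–500 macrophages per culture. Take percent infected × amastigotes per infected macrophage as your index. Fit 100 × (1 − treated index/control index) by nonlinear regression, reporting "above 100 µM" if you never reach half. Measure host toxicity over the same period, since fisetin harms macrophages at doses that don't halve infection.

You can't borrow a safe fluorescence range untested. The onset near 30 µM applies to L. amazonensis in RAW 264.7 cells with 535/25 and 595/35 filters. For J774, compare identically handled uninfected cells given fisetin or vehicle, and drop doses that add appreciable signal relative to the parasites. Don't bank on washing or blank subtraction either, as the slim evidence says they fail.

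With time for one experiment, do the slides.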